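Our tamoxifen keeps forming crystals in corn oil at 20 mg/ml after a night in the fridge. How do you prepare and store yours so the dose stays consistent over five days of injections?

The fridge is the likely culprit, since tamoxifen at 20 mg/ml can come out of cold oil. I'd make one batch for the course and store it in daily aliquots.

1. Check that you have the free base, because the citrate salt dissolves poorly in oil.
2. Add 200 mg to corn oil for a final 10 ml in a foil-wrapped tube, handling the powder in a hood.
3. Shake at 37°C for several hours or overnight, until no specks are visible against a light. Undissolved grains seed new crystals.
4. Split it into five tubes and keep them dark at room temperature for that week. For longer storage, freeze at minus 20°C for up to about a month and redissolve before use.
5. Warm each day's tube to 37°C, vortex and confirm it's clear before drawing up. For 75 mg/kg, a 25 g mouse gets 94 µl. Luer-lock syringes stop the oil from forcing the needle off.

Your current batch should be fine if it clears after 30 to 60 minutes of shaking at 37°C, and bath sonication helps. If crystals keep returning, drop to 10 mg/ml and double the volume, or dissolve in ethanol first for a final 10% in oil, if your protocol allows.

Flag any mice already injected from a crystallized tube, as they may have been underdosed.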